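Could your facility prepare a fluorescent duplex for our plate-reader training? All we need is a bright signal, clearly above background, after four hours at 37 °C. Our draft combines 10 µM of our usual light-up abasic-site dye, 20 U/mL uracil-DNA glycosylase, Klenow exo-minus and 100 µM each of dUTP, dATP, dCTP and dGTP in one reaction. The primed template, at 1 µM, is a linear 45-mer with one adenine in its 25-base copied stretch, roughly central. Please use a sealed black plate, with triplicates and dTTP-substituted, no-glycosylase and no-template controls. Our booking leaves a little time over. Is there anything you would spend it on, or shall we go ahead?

One adenine in the copied stretch means one uracil per completed duplex, so the reaction can make at most about 1 µM abasic sites. With 10 µM dye, no more than about a tenth will light up, while the rest contributes background. A twentyfold enhancement would then give roughly three times the blank, and a hundredfold enhancement about eleven times. I don't have this dye's exact figure, but it is the one routinely used for the purpose, and a micromolar fluorescent product is ample for a plate reader. The excess dye also helps drive labelling.

Nucleotides will not be limiting. Copying 25 bases consumes 25 µM in total from a pool of 400 µM, including only 1 µM of the dUTP. Klenow exo-minus accepts dUTP readily, and no dTTP is present to compete. The glycosylase does not act on free dUTP, so the surplus will not generate abasic signal.

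Putting both enzymes together raises the possibility of removing uracil before synthesis is finished. However, the glycosylase works poorly on uracil at a primer's very end, and the polymerase should add the remaining dozen or so bases within seconds. The lesion also lies in the new strand, so the polymerase always reads an intact template. By the common unit definition, 20 U/mL of glycosylase nominally releases around 1 µM uracil per minute. Even at a small fraction of that rate, most of the four hours would remain for labelling.

Could the product fall apart? A single internal abasic site leaves a 45-base-pair duplex stable at 37 °C, and spontaneous cleavage at such sites near neutral pH is generally slow beside this incubation. Sealing controls evaporation, and the three controls already show whether fluorescence depends on uracil, excision and template.

More adenines might raise the brightness, but that would require a new template for a training exercise that only needs a clear difference from background. I would leave the spare time unspent and go ahead with the reaction as written.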